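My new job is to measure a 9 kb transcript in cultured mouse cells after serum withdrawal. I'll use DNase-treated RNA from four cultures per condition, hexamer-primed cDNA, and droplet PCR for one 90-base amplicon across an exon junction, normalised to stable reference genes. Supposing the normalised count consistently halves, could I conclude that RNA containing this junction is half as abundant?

Genomic DNA is the obvious worry, but the DNase and the junction assay deal with it. I do pause at measuring a long molecule through short copies, since copying in pieces erases the record of which parts belonged together.

That matters when several regions must turn up in one droplet. Then either one-step or two-step RT-ddPCR can make intact RNA appear broken, and because labs' results are inexplicably mixed, I'd have to check against RNA of known integrity.

But I'm counting a single amplicon. A cDNA that spans those 90 bases scores the same whether it extends for another hundred bases or several thousand. There's no linkage to lose, and both conditions get the same chemistry.

So yes, I could report a halving of RNA carrying that junction, relative to the references. I'll keep the hexamers and go ahead with the ordinary two-step protocol.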